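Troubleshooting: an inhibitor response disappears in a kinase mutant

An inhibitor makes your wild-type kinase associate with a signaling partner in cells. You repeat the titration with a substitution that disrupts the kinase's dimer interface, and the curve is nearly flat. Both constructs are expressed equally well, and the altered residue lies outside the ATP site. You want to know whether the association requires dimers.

Check first that the mutant still binds this inhibitor. Interface substitutions can weaken binding severalfold, probably through conformational coupling to the pocket. An underoccupied kinase can give a flat curve whether or not dimers matter.

1. Purify both kinase domains and determine each one's Kd for a fluorescent ATP-site tracer.
2. Displace the tracer with inhibitor and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). Keep protein well below the IC50, because depletion hides affinity differences. Repeat for every compound, since a mutation can spare one and impair another.
3. Measure drug-induced dimerization of both constructs in cells across your working doses, extending the range where binding is weaker.
4. Compare raw amplitudes and mutant-to-wild-type ratios of Ki, dimerization EC50 and association EC50.

The flat curve supports a dimer requirement only if binding survives and dimers disappear. Weaker binding confounds it unless both proteins are demonstrably saturated in cells. If no mutant passes both controls, report the requirement as unresolved.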